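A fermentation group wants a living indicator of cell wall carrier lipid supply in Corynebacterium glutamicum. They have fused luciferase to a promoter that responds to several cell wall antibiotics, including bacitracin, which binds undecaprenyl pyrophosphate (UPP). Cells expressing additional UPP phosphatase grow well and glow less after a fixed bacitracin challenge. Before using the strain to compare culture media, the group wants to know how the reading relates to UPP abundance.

Start with how the light is generated. Suppose the sensor detects a complex of drug D and target T, with dissociation constant Kd. At low occupancy, the complex concentration is C ≈ D × T/Kd. Write light per OD as

L = B + A/(1 + (K/C)^h),

where B is the baseline, A is the output range, K is the complex level giving half-maximal response and h is the slope.

A dimmer well could reflect smaller T or smaller A. Overproducing a target-consuming enzyme can halve A without harming growth or viability, so the fixed challenge cannot distinguish them.

Subtracting B, dividing by A and substituting for C gives the percentage response:

y = 100/(1 + (EC50/D)^h), with EC50 ≈ K × Kd/T.

A has vanished, while T survives in EC50. The experiment follows from this.

First, raise T by deleting the principal UPP phosphatase, which may be cleaner than depletion. Consult a pathway model, if there is one, to avoid changing adjacent intermediates.

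Second, obtain B and A by titrating from zero toward saturation at subinhibitory doses, reading at an early steady state. The zero also reveals signaling by UPP alone.

Third, compare raw plateaus, normalize each strain to its own extremes and fit the equation. Judge common versus individual EC50 values by an extra sum-of-squares F test.

Fourth, recognize that K could change too. Titrate an inducer with a different target, and test a related sensor. These controls are decisive, especially as severe depletion could also lower the plateau. An inactive enzyme would miss side effects of catalysis.

Finally, complement the deletion and move any self-regulating sensor to an independent promoter.

A parallel shift unique to bacitracin supports UPP dependence without proving binding. Shared dimming with superimposable normalized curves indicates a general effect. Support comes from modeled pools in Bacillus subtilis, and the record elsewhere is mixed, so check that your UPP pool actually changes.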